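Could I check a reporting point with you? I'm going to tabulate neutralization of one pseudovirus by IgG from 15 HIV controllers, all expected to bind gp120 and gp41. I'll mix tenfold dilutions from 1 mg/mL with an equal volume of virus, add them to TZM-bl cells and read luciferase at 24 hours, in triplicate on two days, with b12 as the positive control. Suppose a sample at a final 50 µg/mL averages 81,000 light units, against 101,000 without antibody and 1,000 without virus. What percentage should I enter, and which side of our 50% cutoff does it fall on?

The calculation uses the signal above the no-virus background. Virus alone gives 101,000 minus 1,000, or 100,000 light units, and the sample gives 80,000, so 80% of the infection remains. The hundredfold ratio of signal to background shows that the 24-hour reading has ample range.

One consideration is whether the cells understate neutralization. TZM-bl cells carry abundant CD4 and CCR5 and lack Fc receptors, and some antibodies to the membrane-proximal region of gp41 appear more potent in other cell systems. To change the classification, inhibition would have to rise from 20% to 50%, roughly a fourfold gain in potency for an ordinary dose-response curve. That is possible for particular antibodies, but gp41 binding gives little reason to expect it here, because most such antibodies in infected people recognize forms absent from the functional spike. The cutoff also describes activity in this assay, so a different result in other cells would not make the entry wrong.

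The other consideration is what accompanies the IgG. Residual elution buffer or preservative could harm cells and reduce luciferase, but this would exaggerate inhibition, so it could not explain a falsely low value. Purification removes most interfering plasma components, and serum protein in the medium makes loss of IgG to plastic negligible at this concentration. Mixing with virus halves the concentration, but that is already accounted for, since the 100 µg/mL dilution gives the stated 50 µg/mL.

Enter 20% neutralization at 50 µg/mL, calculated as 100 × (101,000 − 81,000)/(101,000 − 1,000). Provided b12 performs as expected, this falls below the 50% cutoff and is negative against this pseudovirus at that concentration. The 500 µg/mL wells will show whether the sample reaches 50% at a higher concentration.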